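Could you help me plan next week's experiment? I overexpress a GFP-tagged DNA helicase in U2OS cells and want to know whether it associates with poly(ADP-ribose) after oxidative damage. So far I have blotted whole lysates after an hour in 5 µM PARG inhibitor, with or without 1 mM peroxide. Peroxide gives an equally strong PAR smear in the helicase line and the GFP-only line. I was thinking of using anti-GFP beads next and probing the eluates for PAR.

Co-immunoprecipitation can recover only the PAR that the cells have produced. That becomes a problem when the overexpressed protein suppresses PAR formation, as CHD6 does, because a PARG inhibitor then has little to protect. Your lysates show that the helicase line induces PAR as well as the control does, so go ahead with your plan.

1. Treat both lines exactly as before, keeping the samples without peroxide. Add cells expressing GFP-CHD4 as a positive control if you can.
2. Lyse them in cold nondenaturing buffer with protease, PARP and PARG inhibitors, so that polymer is neither made nor lost in the tube.
3. Clarify the extracts, save some of each as input, and incubate equal amounts of protein with anti-GFP beads.
4. Wash, elute in hot SDS sample buffer, and probe inputs and eluates for both PAR and GFP.

Look for peroxide-induced PAR that comes down with the helicase but not with GFP alone. Describe that as association, since a partner protein could be holding the polymer. You would need purified helicase to show direct contact.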